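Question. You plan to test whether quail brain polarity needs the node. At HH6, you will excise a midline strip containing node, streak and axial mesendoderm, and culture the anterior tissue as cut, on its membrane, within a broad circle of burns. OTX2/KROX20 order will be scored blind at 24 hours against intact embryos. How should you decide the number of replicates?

Model answer. The operation both removes a signal source and frees tissue to move. When growing tissue can shift into a wound, its final arrangement may differ from the one in which it was patterned. Replication cannot remove a bias confined to the operated group.

In chick, loosely confined neural plate halves collide and bulge backwards into the open slot, often putting OTX2 behind KROX20 mechanically. Quail may well do likewise, so more replicates could merely strengthen a false claim that the node sets polarity.

Pilot the culture before calculating numbers. Push the cut edges into contact, and burn a close, complete barrier in the membrane at about 250°C. Film these explants beside open ones: the closed midline should heal and keep its orientation, as in chick. Then calculate replicates from the fraction of closed explants that express both markers and lack the node marker CHORDIN.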